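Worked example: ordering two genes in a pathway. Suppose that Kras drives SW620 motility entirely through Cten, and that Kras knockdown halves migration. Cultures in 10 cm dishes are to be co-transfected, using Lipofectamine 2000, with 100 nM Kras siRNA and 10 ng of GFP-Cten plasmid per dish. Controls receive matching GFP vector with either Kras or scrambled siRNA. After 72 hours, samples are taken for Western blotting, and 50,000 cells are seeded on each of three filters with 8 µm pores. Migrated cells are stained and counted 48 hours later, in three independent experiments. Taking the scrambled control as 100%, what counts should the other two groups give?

If Kras acts entirely through Cten, restoring enough Cten should bypass the knockdown and return migration to about the control level. That prediction depends on a substantial share of the cells actually expressing the construct.

A 10 cm dish is normally transfected with roughly 10 to 25 µg of plasmid, so 10 ng is about a thousandth of the usual amount. Only a small fraction of delivered DNA reaches a nucleus, and at this dose very few of the several million cells will make useful amounts of GFP-Cten. Expression will also be fading during the migration assay, three to five days after transfection. The siRNA, at 100 nM, is plentiful and needs only to reach the cytoplasm, so Kras knockdown should proceed normally.

The filters sample the whole population. Even if, as a generous illustration, 2% of cells were fully rescued, migration would rise only from 50% to 51%, well within the scatter between filters. The Western blot should show reduced Kras with little or no GFP-Cten, and the failed rescue would say nothing about the order of the genes. A proper test needs around 10 µg of each plasmid per dish, with expression confirmed by fluorescence and blotting.

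As written, Kras siRNA with GFP vector should give about 50%, and Kras siRNA with GFP-Cten should also give about 50%.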